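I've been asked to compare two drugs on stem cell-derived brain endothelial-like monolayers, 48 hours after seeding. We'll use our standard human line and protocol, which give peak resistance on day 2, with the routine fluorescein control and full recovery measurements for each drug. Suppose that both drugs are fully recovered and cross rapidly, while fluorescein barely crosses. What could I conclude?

Most people would ask about drug sticking to the plastic, but full recovery would dispose of that. I'm more interested in the single early assay, since a system tested before it is ready can appear unable to do its job. Brain endothelial-like cells from mouse embryonic stem cells need about a week to tighten, and at 48 hours leakage can make any two compounds look alike and fast.

For that to mislead me, my cells would have to be slower than the ones for which the schedule was written. They are the very cells it was written for, and day 2 is their peak. The low fluorescein passage would agree with that.

I could therefore conclude that both drugs readily cross an intact barrier in this model. I'll keep the 48-hour assay, correct for the blank filter as usual, and report both permeabilities.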